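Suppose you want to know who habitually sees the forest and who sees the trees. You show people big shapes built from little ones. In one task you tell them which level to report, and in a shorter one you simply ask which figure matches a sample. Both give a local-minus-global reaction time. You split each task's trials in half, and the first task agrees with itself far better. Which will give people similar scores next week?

Bet on the second. Retest correlation is roughly within-session reliability multiplied by the stability of the bias itself, and stability depends heavily on the task. Tell people where to attend, and expect retest around 0.3-0.4, probably because today's state feeds both halves. Leave them undirected, and it can approach 0.7. Doesn't the poor split-half forbid that? No, with so few trials it is too uncertain to set a ceiling, even after correction. The matching evidence is still slim, so bring people back, correlate their two scores, and choose on that.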